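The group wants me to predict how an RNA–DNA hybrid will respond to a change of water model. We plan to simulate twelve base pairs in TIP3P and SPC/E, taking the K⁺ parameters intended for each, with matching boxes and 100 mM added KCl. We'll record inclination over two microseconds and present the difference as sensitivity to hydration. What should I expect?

Our one nominal variable has another attached to it. In any such design the response belongs to the pair, and the unmentioned member may dominate.

Here that member is the potassium model. Around pure RNA duplexes, SPC/E's version binds the major groove and phosphates more, and is probably the chief reason inclination is higher. A hybrid is partly A-like, so I suspect the same direction, but can't assume it. If so, we'd overstate its sensitivity to hydration.

Matching the salt won't necessarily match the bound ions, so I'll trade ion sets between the waters and replicate all four combinations. I'll measure inclination over the middle eight pairs and count contact K⁺, using the first minimum in distance to the hybrid. Both should follow the ion set if my suspicion holds. Only a difference surviving with ions held fixed will be called a water effect.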